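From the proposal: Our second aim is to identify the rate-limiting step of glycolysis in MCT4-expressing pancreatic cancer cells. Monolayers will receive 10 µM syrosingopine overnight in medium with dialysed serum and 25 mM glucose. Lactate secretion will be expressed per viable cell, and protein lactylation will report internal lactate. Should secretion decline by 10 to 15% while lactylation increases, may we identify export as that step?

Reviewer's comments: Cell death would be the customary objection, but rates are already given per viable cell. The difficulty lies in reading two consequences of one treatment as cause and effect. Impeding removal enlarges the store of a product even when throughput is unharmed, since a fuller store empties faster. If the treatment also alters conditions for synthesis, throughput falls alongside, and the pair looks exactly like a bottleneck.

The store here is lactate, which pancreatic lines can tolerate well. The altered condition may be cytoplasmic pH, which this dose can lower. Their glycolysis happens to be so sensitive that a shift from 7.20 to 7.15 removes about a tenth of the flux. A barely visible acidification could thus supply most of your anticipated result, and export would be given a role it doesn't have. Other groups do see persistent decreases in breast and bone cancer lines, so the matter needs settling in your own cells.

Dose and lactylation cannot settle it. Add lower doses, including 1 µM, and measure intracellular pH at each with a calibrated ratiometric dye. Obtain permeability at each from the initial efflux following a five-minute, 30 mM lactate load. Then plot sustained flux over about 16 hours against permeability, both relative to vehicle. Where cells acidify, compare them with drug-free cells brought to the same internal pH by adjusting the medium. Reserve "rate-limiting" for a proportional decline at unchanged intracellular pH.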